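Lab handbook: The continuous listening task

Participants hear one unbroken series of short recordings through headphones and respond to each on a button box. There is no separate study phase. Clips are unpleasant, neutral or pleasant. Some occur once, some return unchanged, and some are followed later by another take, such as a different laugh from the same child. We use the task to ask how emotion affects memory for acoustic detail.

A second take can seem new for two reasons: the listener recalls the first and hears a difference, or the first is never retrieved. Two buttons merge these events, however carefully the takes are matched.

1. Label three buttons "old," "similar" and "new." This gives listeners a way to report that they remember a sound and that it has changed.

2. Read everyone the same definitions: identical to an earlier clip, resembling an earlier clip, and completely new. Scores depend on how the middle button is understood.

3. Spread first presentations of every category throughout the series, and match the gaps between paired clips across categories. First presentations supply the baselines, and longer gaps make retrieval harder.

4. For each listener and category, calculate P(similar | second take) − P(similar | first presentation). Use this as the main outcome in a repeated-measures comparison, because it credits noticed changes while correcting for habitual use of the button.

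5. Calculate P(old | repeat) − P(old | first presentation) separately, because categories can be recognized equally well yet differ in discrimination.

6. Report P(new | second take) − P(new | repeat) only as a link to two-button work. It includes failed retrieval and can put the categories in reverse order. Expect it to be much smaller with three buttons.

7. Examine all response proportions to explain low scores. Second takes called "old" suggest confusion, while those called "new" suggest that the first was not recalled. Many repeats called "similar" suggest hedging.

8. Have independent listeners rate every clip for valence and arousal. Compare high- and low-arousal halves at matched valence within each category, because arousal can masquerade as an effect of unpleasantness.

9. Pilot each sound set and compare the rankings from steps 4 and 6. Evidence on emotional differences comes mainly from young adults viewing pictures, so assume no particular order for sounds.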